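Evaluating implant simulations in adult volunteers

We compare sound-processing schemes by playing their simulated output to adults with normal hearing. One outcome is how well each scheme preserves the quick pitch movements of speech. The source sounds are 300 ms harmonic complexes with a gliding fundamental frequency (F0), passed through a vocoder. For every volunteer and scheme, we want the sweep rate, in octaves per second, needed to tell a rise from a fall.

Measure this with odd-one-out trials. Asked "up or down?" about one sweep, listeners partly report whether it was high or low. Roving F0 does not stop them, and steep falls that reach above the rove can get called "up". A constant bias parameter cannot repair this.

1. Draw a base from 100–150 Hz on each trial. Build a rise and a fall that both span base to base × 2^(rate × 0.3). This shared range matters most, because it equalizes height.
2. Present a reference of random direction, followed by its copy and reversal in random order, with 300 ms gaps. Ask which of the last two differed from the first. Limit level roving to ±3 dB, since a conspicuous level draws answers.
3. Train at about 11 octaves/s until 16 of 20 trials are correct. After several failed blocks, try 21, then stop. Steeper sweeps largely exceed the range of temporal pitch.
4. Shuffle rates doubling from 0.17 to 11 octaves/s, with ten trials per rate and direction, then shift the range to bracket the listener's transition. Keep steep rates available, because degraded pitch demands them. Implanted children, for instance, need roughly 2.5 octaves/s.
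5. Fit Weibull functions of log rate separately to rising and falling targets, weighted by trial count. Gaussian priors of 50 ± 10% for the floor and 0 ± 30% for lapses accommodate low plateaus.
6. Calculate d′ = z(P_rising) + z(P_falling) from fitted accuracies, where z is the inverse normal distribution function. Report the rate at d′ = 0.77 and state the convention. Higher criteria become unreliable near a plateau. Record curves that never cross as unmeasurable.
7. Plot accuracy against base F0 and rate for each direction, because pooling hides height-based responding. Look for opposite slopes against base or declining accuracy on steep falls. Support for these settings is limited, so pilot them with your vocoder.

Success here does not prove that listeners perceive direction. If labeling matters, use up/down with the same checks and low criterion.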